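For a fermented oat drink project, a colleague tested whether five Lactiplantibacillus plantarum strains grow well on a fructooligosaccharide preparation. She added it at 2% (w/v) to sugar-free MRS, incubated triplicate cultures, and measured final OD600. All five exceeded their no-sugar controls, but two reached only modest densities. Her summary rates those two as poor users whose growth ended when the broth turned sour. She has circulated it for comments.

The data support growth by all five strains, but the ratings assume that 2% gives each its best yield. A bifidobacterium on 2′-fucosyllactose can lose nearly half its peak biomass at that concentration. Evidence is slim even there, and whether it carries over to these organisms and this sugar needs a direct check.

Before rating them, she should compare 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% at equal inoculum and medium strength, including a known utilizer and lactose and no-sugar controls. She should follow biological triplicates for about 72 hours, plot blank-corrected final OD against concentration, and reproduce each peak in a new run. The fraction her screen missed is 1 − (OD at 2% / peak OD). If that is negligible, her ratings stand. Otherwise she should reconsider them, reporting both densities with their concentrations.

Souring is plausible for these bacteria, but a simple acid limit predicts that yield flattens as sugar rises. A downturn would call for starting and final pH, residual sugar measurements, a parallel lactose series and another supplier's preparation.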